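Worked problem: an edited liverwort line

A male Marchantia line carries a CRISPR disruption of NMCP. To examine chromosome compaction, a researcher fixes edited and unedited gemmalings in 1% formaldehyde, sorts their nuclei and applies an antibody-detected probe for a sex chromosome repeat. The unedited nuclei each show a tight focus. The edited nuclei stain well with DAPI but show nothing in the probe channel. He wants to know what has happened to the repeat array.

It would be premature to conclude that the array has been deleted or has dispersed beyond detection. Identical treatment does not guarantee equal detection, because formaldehyde can suppress a FISH signal in one genotype while sparing another. Crosslinks may obstruct denaturation or probe entry, although this explanation is untested.

First, hybridize the probe to chromosome spreads of the edited line fixed in 3:1 ethanol and acetic acid. A signal shows that the target survives and directs attention to the preparation.

The decisive step is to lower the formaldehyde to 0.1% for both lines. Evidence for that exact value is thin, so run 0.3% and 1% alongside it, changing nothing else. Keep the concentration at which both lines have sound DAPI outlines and a similarly large share of labelled nuclei, counting dim clouds as well as foci. Check that the control retains its tight peripheral focus, and compare each line's nuclear dimensions before and after hybridization. Only then compare compaction, using samples fixed alike and stating how often the locus was detected.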